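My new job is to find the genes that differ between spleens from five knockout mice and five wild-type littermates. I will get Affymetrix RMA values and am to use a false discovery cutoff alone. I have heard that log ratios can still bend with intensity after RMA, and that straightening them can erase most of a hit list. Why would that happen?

The bends do occur, and without a fold-change cutoff even slight shifts can count as hits. Skew that varies among arrays also inflates variance, so correction can uncover genes too. Its origin is most likely technical, since replicates show it, although some between-group curvature might be biology.

I will draw M-versus-A plots between genotypes and against a trimmed-mean reference. If they curve, I will subtract per-array lowess fits based on one common set of about 5,000 rank-invariant probe sets, test those values, and check important changed calls by externally standardized qPCR.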